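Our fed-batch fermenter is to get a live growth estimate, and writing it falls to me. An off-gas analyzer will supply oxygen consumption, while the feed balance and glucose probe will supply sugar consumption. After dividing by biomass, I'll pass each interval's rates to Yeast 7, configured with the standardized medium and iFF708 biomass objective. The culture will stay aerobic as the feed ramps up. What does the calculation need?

Although the numbers arrive from live instruments, each interval is still a flux balance problem with two measured uptakes. If the ramp pushes glucose uptake well ahead of oxygen uptake, this configuration of Yeast 7 will overestimate growth. The optimizer exploits a high-flux loop involving mitochondrial aspartate transport, and accurate gas readings won't stop it. Nor will retuning ATP maintenance take that route away.

At startup I'll set `model.reactions.get_by_id("r_1117").bounds = (0, 0)` and leave it that way throughout the feed. I won't touch the aspartate-glutamate exchanger. Each update will then impose both specific uptake rates and maximize biomass production. Oxygen has to stay in, or the display would just be a linear function of sugar uptake.

Good correlation after the block isn't established across independent growth datasets, so I'll check it on ours. At the interval with the highest glucose-to-oxygen ratio, I'll solve with the reaction open and closed. A fall toward the growth rate from dry weights would implicate it here too. The live version ships with the reaction closed.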